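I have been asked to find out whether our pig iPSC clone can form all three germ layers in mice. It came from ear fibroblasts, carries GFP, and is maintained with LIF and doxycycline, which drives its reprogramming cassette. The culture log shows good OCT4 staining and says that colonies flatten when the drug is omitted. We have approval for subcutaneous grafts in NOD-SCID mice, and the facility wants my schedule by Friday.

My first thought was two weeks of doxycycline for engraftment, then a month or more without it for differentiation. But these cells need their transgenes to self-renew, and an established tumor may need them too. Its diameter could halve within a week of withdrawal, which removes nearly 90% of the volume. I could get a false negative simply by having too little left to section. I need to build tissue first and keep withdrawal short.

1. I will keep the cultures on 2 µg/mL doxycycline until collection, then inject 1.5 million cells subcutaneously without matrix. Perhaps only half the mice will develop tumors, so I need at least six per group.
2. From injection onward, I will supply 2 mg/mL doxycycline in the drinking water. A control group will get plain water for the same total duration.
3. I will continue induction until each tumor approaches 10 mm, within our humane limits. I should allow two to four weeks for lumps to appear and about seven in all for growth, but size decides when to stop.
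4. I will then switch that mouse to plain water and measure daily.
5. I will harvest seven days later, or sooner if the diameter halves or falls to 5 mm. I will not wait for regrowth.
6. Alongside histology, I will stain for βIII-tubulin, smooth muscle actin and SOX17, which can be detectable this early even when morphology is unclear. Each must overlap with GFP to exclude mouse tissue.

These timings rest on little evidence, and whether withdrawal is even necessary for differentiation is unknown. If we want more mature tissue, I will pilot longer withdrawal in extra animals and choose the day from their regression curves. A positive result will show three-lineage differentiation after transgene-supported growth, without establishing complete reprogramming.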